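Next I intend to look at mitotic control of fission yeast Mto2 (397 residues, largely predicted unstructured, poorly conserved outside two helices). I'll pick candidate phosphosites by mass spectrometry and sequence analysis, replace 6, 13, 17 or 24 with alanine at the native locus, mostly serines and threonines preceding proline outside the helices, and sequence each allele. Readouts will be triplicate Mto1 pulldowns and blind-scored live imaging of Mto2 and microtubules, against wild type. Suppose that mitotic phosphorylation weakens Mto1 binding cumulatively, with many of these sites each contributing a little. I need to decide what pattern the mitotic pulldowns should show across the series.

Alanine cannot be phosphorylated, so each substitution at a contributing site removes a little of the mitotic inhibition of Mto1 binding. If many sites act cumulatively, no small subset should abolish the regulation, and the effect should grow as more are removed.

Could as many as 24 substitutions simply damage Mto2? That is about 6% of its residues, which would be worrying in a folded core. Here, however, they lie mostly in poorly conserved, predicted disordered sequence outside the two helices, where there is little structure to disrupt, and serine or threonine to alanine is a modest change. Expression also remains under native control. A disabled protein would generally bind Mto1 less well and give defective interphase microtubules, which the planned imaging would reveal. Lost phosphorylation predicts more binding in mitosis, so damage is both unlikely and a poor mimic of the expected result.

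The steps need not be equal, since sites will differ in occupancy and effect, and neighbouring mutants may overlap within the scatter of three replicates. Any remaining sites could also leave some mitotic inhibition in the most substituted allele.

I expect Mto2 recovered per unit of Mto1 in mitosis to rise progressively across the series. Wild type should be lowest, 6A slightly higher, 13A and 17A intermediate, and 24A highest, approaching the interphase level.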